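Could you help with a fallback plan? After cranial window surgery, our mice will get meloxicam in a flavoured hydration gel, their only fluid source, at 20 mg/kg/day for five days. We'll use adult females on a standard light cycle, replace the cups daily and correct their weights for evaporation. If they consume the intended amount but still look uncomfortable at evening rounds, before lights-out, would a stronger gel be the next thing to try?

Weighing the cups tells you how much goes in, while leaving the timing to the mouse. When a compound is eliminated within hours, a surplus taken earlier can't be saved for a long pause. Enriching the supply mostly adds to the peak.

With medicated water, mice drink mainly overnight, and meloxicam's 2.3-hour half-life lets levels sink below the estimated therapeutic range later in the day. I suspect that gel behaves likewise, though its flavour could change when they take it. Your rounds would then coincide with the lowest exposure, and you could mistake a timing problem for an inadequate dose. Discomfort might also come from the treatment: in water, five days at 20 mg/kg/day can damage the stomach and intestine, sometimes causing peritonitis in females.

I would therefore change the drug or route now, and I wouldn't make the gel stronger. Daily meloxicam injections won't solve it either, because 5 mg/kg subcutaneously lasts only about six hours. Discuss carprofen with your veterinarian, with separate cover for surgery and early recovery. Before relying on any gel, run a pilot with plasma collected at the ends of both night and day, on the first and last days. Both samples should show adequate levels. Confirm pain relief too, and examine the stomach and small intestine even in mice that look well.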